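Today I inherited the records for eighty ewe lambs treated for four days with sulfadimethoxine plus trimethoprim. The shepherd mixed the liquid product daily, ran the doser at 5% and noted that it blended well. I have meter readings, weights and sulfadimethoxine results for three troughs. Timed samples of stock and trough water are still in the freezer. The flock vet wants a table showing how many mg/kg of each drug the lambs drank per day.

These numbers arise at the end of a journey: the product is mixed at twenty times drinking strength, stands in a tank, and then travels through a pump and pipes. A poorly soluble ingredient can be left behind along the way. Trimethoprim may end up at only around 5% of target with sulfadimethoxine about right, so I cannot scale one from the other. The shepherd's note does not settle it, because fresh stock can look well mixed and still underdeliver, organic diluent notwithstanding.

I will have the frozen samples assayed for trimethoprim, after confirming that it keeps in storage. Dividing each result by its target gives recovery. An early dip in both drugs suggests filling pipes, whereas a lasting deficit in one means selective loss. The stock results should show where it starts.

For my table, I will multiply each drug's trough concentration (mg/L) by each interval's intake (L/kg) and total the day. Failing that, trimethoprim is "not determined", with its nominal dose footnoted as possibly far too high. Too few systems have been checked for me to borrow a loss percentage.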